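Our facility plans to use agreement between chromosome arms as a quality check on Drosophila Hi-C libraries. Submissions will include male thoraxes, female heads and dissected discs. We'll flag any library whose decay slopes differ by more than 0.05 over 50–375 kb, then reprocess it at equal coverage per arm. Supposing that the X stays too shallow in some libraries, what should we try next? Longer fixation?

Best answer: Your test assumes that all the arms are physically comparable, although in some samples one lacks the companion that the rest have. A strand by itself needn't fold like a strand in a bundle, and reprocessing can't erase a real difference in folding.

In males, the autosomes pair while the X goes without. Its slope is normally about 0.1 less negative, twice your tolerance, so you'd be rejecting good libraries. Higher activity probably contributes, but simulations also produce shallower decay from unpairing alone, apparently because the single fibre bends more readily.

Leave fixation alone, and sort the flagged libraries by sex. Then control for pairing as well as depth: base the quality threshold on the paired major autosome arms, and compare each male X only with other male X curves from the same tissue. Don't manufacture a male standard from phased female cis reads, because those chromosomes were still paired when fixed. If you need a predicted pairing offset, simulate tethered and separated homologs with the same chromatin states, letting each condition fold afresh.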